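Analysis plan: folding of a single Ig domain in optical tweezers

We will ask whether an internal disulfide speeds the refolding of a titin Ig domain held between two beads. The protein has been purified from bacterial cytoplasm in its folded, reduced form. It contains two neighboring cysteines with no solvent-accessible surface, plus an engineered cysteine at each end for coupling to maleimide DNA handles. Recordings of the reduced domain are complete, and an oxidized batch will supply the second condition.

Preparation will determine whether this comparison is meaningful. A batch given only peroxide could still be mainly reduced days later, leaving us comparing two nearly identical samples. We will therefore catalyze the reaction with 1 mM CuCl₂ in 0.3% hydrogen peroxide overnight, in buffer lacking chelators and reducing agents. Portions will be held at 4 °C and at room temperature, and the warmer condition adopted if cold conversion is poor.

Handle coupling requires free end thiols. These will be regenerated with 20 mM TCEP on ice for 30–60 minutes, which a well-buried bond should withstand. Size exclusion will remove the reagents before coupling.

Each tether will be classified by its contour length gain, with the disulfide expected to subtract about 0.4 nm per enclosed residue. Conversion will be reported as the share of molecules showing the shortened gain. Tethers that never unfold will be listed separately, because dropping stronger, reduced molecules would inflate that share.

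The chemistry has a narrow evidence base, so we will inspect intact mass and aggregation before attributing any kinetic difference to the bond.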